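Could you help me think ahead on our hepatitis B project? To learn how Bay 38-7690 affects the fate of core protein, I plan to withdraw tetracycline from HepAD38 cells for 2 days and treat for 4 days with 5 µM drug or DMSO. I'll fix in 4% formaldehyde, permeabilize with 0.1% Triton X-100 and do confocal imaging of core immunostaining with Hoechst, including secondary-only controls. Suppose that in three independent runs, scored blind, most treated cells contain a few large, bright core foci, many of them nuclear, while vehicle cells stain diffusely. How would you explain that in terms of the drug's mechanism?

The telling detail is that the foci are few, large and often nuclear. Bay 38-7690 is a heteroaryldihydropyrimidine, a class that binds a hydrophobic pocket between core dimers, strengthening their contacts and distorting the angles at which they join. Assembly runs too quickly and with the wrong geometry, yielding irregular polymers in place of closed capsids. Dimers and normal capsids are too small to resolve and give diffuse staining, whereas misassembled core collects into bright masses. Core carries nuclear localization signals, so it can readily enter the nucleus and become trapped there as it aggregates.

Could the strong, engineered expression in HepAD38 be responsible? Your vehicle cells have the same promoter and induction time yet stain diffusely, so expression alone does not produce the foci. Core abundance could affect their size and how soon they appear, but the drug binds the same pocket in an infected cell, where core also reaches concentrations sufficient for assembly. The choice of cell line therefore gives little reason to doubt the mechanism.

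With three blinded runs and clean secondary-only controls, I would conclude that the drug misdirects core assembly and sequesters the protein in aggregates, many of them nuclear. Core diverted in this way is unavailable to package pregenomic RNA and polymerase, so you should expect fewer functional nucleocapsids and less viral DNA synthesis.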